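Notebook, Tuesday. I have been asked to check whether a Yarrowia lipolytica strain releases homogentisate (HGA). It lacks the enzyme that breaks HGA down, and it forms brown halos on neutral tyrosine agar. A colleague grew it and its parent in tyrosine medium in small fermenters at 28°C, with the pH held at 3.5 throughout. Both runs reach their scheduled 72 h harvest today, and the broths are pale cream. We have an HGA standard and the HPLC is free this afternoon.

My first thought is whether 72 h is too late. In a culture that browns near neutral pH, free HGA can be nearly gone about half a day after the first tint, probably because it oxidizes and the products keep polymerizing. With such a culture I would collect at first colour and distrust a late negative.

These fermenters, though, were held at pH 3.5. HGA oxidizes very slowly in acid, which is why we acidify samples to keep them. The pale broth agrees with that, and the strain cannot break HGA down itself. Whatever it released should still be there. I have no onset to catch, so I will use the scheduled harvest.

1. I will remove the cells from both broths at 16,000 × g for 10 min.
2. I will add 100 µL of glacial acetic acid per mL of supernatant and centrifuge again, keeping spare portions at −20°C.
3. I will dilute each sample threefold in 10 mM acetic acid and pass it through a 0.45 µm filter.
4. I will inject 20 µL onto the C18 column (4.6 × 250 mm, 5 µm) and elute with 90% 10 mM acetic acid and 10% methanol at 1 mL/min.
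5. I will monitor 290 nm and take the retention time from today's standard. Uninoculated medium will show me whether any ingredient elutes in the same place.
6. I will spike a portion with HGA to confirm any candidate peak. If it remains ambiguous, I will ask for negative-ion electrospray mass spectrometry and look for m/z 167.

Then I can compare strain and parent in the ordinary way. A confirmed peak means that the strain released HGA. If there is no peak and the spike is recovered, I will report that it released no detectable HGA under these fermenter conditions.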